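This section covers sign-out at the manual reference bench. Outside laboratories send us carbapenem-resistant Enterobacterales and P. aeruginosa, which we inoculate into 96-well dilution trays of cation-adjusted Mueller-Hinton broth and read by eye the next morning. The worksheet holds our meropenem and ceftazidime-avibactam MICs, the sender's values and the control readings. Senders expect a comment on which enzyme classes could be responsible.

1. Leave class B open even when both laboratories find ceftazidime-avibactam susceptibility. Hand-read trays, like automated panels, can supply too little zinc for an active metalloenzyme to produce resistance.
2. Obtain an NDM, VIM and IMP assay before commenting on any species, because the proportion of carriers that MICs miss differs between collections.
3. When a susceptible isolate is gene-positive, perform EDTA-modified carbapenem inactivation before citing zinc, because a nonfunctional gene gives the same picture.
4. Telephone any class B finding to the sender, since treatment may rest on an unreliable MIC.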